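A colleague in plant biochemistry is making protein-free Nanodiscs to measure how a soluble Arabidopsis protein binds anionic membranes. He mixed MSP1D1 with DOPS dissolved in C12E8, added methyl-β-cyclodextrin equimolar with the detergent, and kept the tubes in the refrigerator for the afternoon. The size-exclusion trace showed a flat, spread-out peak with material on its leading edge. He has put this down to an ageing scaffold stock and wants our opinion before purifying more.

He should change the assembly temperature before replacing the scaffold. Refrigeration seems harmless because DOPS stays fluid, but with cyclodextrin it produces just this kind of trace, with fewer proper discs and more large, irregular particles. Detergent is probably pulled away before the cold lipid can settle into discs. An afternoon of waiting cannot be relied on to make up for that.

Using the same stocks, he should prepare a 100 µl mixture in glycerol-free buffer and warm it to 30 °C for 5 minutes. He should then deliver the equimolar cyclodextrin in one addition, mix straight away and allow 10 minutes at that temperature. The sample can then be spun at 100,000 × g for 20 minutes at 4 °C and run on a cold, detergent-free column.

He should overlay this trace with a refrigerated control at equal loading, using absorbance at 280 nm, since scaffold fluorescence changes with temperature and detergent. A higher, tighter, later peak would clear the scaffold of blame. If both remain poor, he should examine the lipid ratio and the stock itself.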